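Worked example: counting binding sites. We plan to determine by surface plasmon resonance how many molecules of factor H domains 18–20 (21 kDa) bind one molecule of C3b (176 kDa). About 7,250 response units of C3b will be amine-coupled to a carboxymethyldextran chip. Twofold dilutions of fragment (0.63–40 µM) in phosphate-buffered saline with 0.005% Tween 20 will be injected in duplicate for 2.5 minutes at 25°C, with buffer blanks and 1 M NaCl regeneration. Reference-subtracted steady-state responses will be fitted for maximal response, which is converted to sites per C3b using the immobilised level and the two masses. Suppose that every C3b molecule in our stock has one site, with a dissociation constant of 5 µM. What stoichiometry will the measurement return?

Amine coupling attaches C3b through whichever lysines react, so some molecules will have their site blocked or distorted. These still contribute to the immobilised mass but bind nothing. That matters little when measuring the affinity of the surviving sites, but it enters a site count directly.

Fully active C3b would give a maximal response of 7,250 × 21/176, or about 865 response units. The top concentration fills 89% of available sites, so the fit should be sound, but it counts only those sites. If half survive, it gives about 430 units, or 0.5 sites per C3b.

Expect an apparent stoichiometry below one, possibly far below. Count sites in solution instead, for example by calorimetry.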